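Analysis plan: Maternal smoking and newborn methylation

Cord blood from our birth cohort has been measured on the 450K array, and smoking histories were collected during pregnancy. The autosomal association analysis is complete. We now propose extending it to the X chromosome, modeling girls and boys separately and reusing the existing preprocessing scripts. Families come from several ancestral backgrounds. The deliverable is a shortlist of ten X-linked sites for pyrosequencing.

We will rank sites only after applying a recent polymorphic-probe annotation whose X coverage we have verified. A list that served for the autosomes may omit X altogether, as the Chen 2013 polymorphic list does. If allele frequencies differ between exposure groups, the surviving probes could put genetic artifacts on our shortlist.

Each candidate file will be matched to the manifest and its unique probes tallied by chromosome. Files without X entries will be rejected. We will exclude probes with variants above 1% minor allele frequency in the last five bases or extension site, anticipating about 150–180 X exclusions. This range is only a plausibility check, because definitions vary. We will not project losses from the array-wide percentage.

Cross-reactive exclusions will be audited independently, since coverage can differ even within one publication. For ancestries poorly represented in variant databases, we will also examine raw intensities at shortlisted sites.

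The report will state reference versions, thresholds and removals per chromosome at each stage.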